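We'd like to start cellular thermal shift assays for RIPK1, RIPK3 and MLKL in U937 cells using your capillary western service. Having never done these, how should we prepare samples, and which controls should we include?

Start with a vehicle-only melting curve to locate each protein's transition, then compare compounds. The usual submission is cleared, frozen lysate from cells you have treated and heated, but confirm volume, buffer compatibility and antibody availability before preparing it.

Use unstimulated, log-phase U937 cells above 95% viability, since necroptotic stimulation itself makes these proteins less soluble. Treat for one hour at 37 °C with matched DMSO, ideally 0.1%. Resuspend in PBS containing protease inhibitors and the same compound concentration, and dispense 1 million cells in 50 µL per PCR tube. Heat for three minutes at 37 to 64 °C in 3 °C steps, then leave for three minutes at room temperature.

Lyse with three liquid nitrogen freeze-thaw cycles and spin at 20,000 g for 20 minutes at 4 °C. If recovery is poor, try adding 0.4% NP-40 after heating. Collect the supernatant well clear of the pellet, store at −80 °C and ship on dry ice. Aim for 1 to 2 mg/mL in the unheated sample and dilute every tube identically, because equalising protein after heating distorts the curves.

Include vehicle at every temperature, unheated samples with and without compound, and an inactive analogue if available. Nec-1s at 10 µM or GSK′481 at 20 µM is a dependable RIPK1 positive control. Try necrosulfonamide at 5 µM for MLKL, although it may bind without a shift. Skip the standard RIPK3 inhibitor GSK′872, which binds but gives no detectable shift in U937 cells. Flat curves are inconclusive without a responding control, so plan to test RIPK3 binding by dye-based thermal shift on the recombinant human kinase domain, where 30 µM GSK′872 does work. SOD1 makes a good heat-stable loading control for your lysates, whereas actin and GAPDH melt within your heating range.

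Send spare unheated lysate first to establish each antibody's linear range, ideally alongside knockout lysate. RIPK3 and MLKL are close in size, so plan on separate capillaries. Once the pilot works, run three biological replicates and follow any shift with a dose response at a temperature leaving about 20 to 30% of the target soluble.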